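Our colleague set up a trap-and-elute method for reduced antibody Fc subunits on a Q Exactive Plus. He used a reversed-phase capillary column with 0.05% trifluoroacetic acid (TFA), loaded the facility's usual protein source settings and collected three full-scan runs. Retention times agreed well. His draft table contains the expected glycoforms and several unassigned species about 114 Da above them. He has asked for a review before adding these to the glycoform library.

The unassigned entries should be held back, because their spacing points to noncovalent TFA adducts. The most useful correction is to reacquire with All Ion Fragmentation (AIF) at the lowest available energy.

He may be tempted to increase in-source collision-induced dissociation instead. In this instrument family, however, adducts can persist at around a third even at 100 V, whereas the gentleest AIF can leave just a few percent. AIF takes place in the nitrogen-filled collision cell, so its smaller number does not imply weaker activation. This behaviour has not been widely verified, and other setups do respond to source activation. Paired on/off injections will show how his behaves.

I recommend that he monitor one abundant, one intermediate and one faint glycoform. For each, he should total the three largest isotope peaks in the three leading charge states, then do likewise for satellites at n × 113.993/z, where z is charge and n runs from 1 to 3. Every condition needs triplicate values for unadducted intensity and the adducted-to-unadducted ratio.

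If the subunits separate with room to spare, he should also move entirely to 0.05% difluoroacetic acid (DFA), including in the loading solvent. Combined with AIF, this should leave adducts barely detectable. Merely halving TFA or blending the acids will not clear them. DFA requires offsets of n × 96.002/z and a fresh choice of charge states, about one higher. If peaks overlap, 0.1% DFA may restore separation but lose faint glycoforms, so TFA with AIF remains an option.

The final method should be the one with the most clean, non-overlapping isotope patterns above a fixed cutoff, such as 10,000, in all three injections. Before depositing proposed compositions, he should verify that sialic acid loss (291.095 Da) is no greater with AIF than without it. Similar charge envelopes alone would not prove that the glycans survived.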